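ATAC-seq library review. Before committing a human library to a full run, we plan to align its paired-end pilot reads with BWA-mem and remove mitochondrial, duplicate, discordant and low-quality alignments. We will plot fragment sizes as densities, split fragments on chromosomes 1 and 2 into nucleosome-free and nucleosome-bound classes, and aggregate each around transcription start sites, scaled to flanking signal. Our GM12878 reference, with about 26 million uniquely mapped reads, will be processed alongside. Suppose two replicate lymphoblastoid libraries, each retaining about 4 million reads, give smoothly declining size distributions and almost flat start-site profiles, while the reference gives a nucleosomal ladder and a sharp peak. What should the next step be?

My first question is whether 4 million reads can fairly be compared with 26 million. That is about 2 million fragments, which is plenty for a size histogram, and plotting densities removes the difference in scale. Chromosomes 1 and 2 hold about 16% of the genome, leaving roughly 300,000 fragments to divide into classes and aggregate over thousands of start sites. The profiles will be noisier, but scaling to the flanks makes the expected enrichment largely independent of depth. I would need far fewer reads to lose a severalfold peak.

I also wonder whether processing could have erased the signal. An overly tight insert limit for concordant pairs could remove the longer nucleosomal fragments, and a mismatched annotation could flatten the start-site profile. But the reference shows both features through the same pipeline. Trimming the size range, whether by filtering or bead cleanup, would also leave the short fragments enriched at promoters, so it would not explain losing both features.

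Together, the missing ladder and flat profiles tell me that Tn5 mostly cut DNA that had lost its native chromatin organization. Dead cells, free DNA or damaged nuclei are plausible sources, and excessive tagmentation may contribute. The plots cannot identify the cause, although the same failure in both replicates points to the shared culture conditions or preparation.

I would withhold both libraries from the full run and make new ones, because deeper sequencing would mostly buy more background. I would start with fresh cells at above roughly 90% viability, remove dead cells and free DNA if needed, lyse gently, inspect and count the nuclei, and titrate Tn5 against that count. Then I would repeat the pilot at similar depth and commit once it shows nucleosomal periodicity and a clear nucleosome-free peak at start sites, flanked by nucleosome-bound signal.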